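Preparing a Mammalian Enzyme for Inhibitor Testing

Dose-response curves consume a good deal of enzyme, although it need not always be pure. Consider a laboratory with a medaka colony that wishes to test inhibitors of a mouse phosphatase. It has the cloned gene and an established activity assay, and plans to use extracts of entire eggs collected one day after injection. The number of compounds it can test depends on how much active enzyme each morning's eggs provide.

The most important decision is the combination of promoter and injection site. Medaka workers customarily target the cytoplasm so that material reaches the embryo, but an extract of entire eggs also recovers protein produced elsewhere. An ef1αA plasmid placed in the yolk yields approximately three and a half times the activity obtained by the customary route. Neither a β-actin plasmid nor capped mRNA shares this large increase, although both rival ef1αA in cytoplasm. Screening constructs only in cytoplasm therefore conceals the best one.

To prepare the enzyme, insert its gene downstream of ef1αA in a Ds vector. Introduce 2–4 nL of a solution of vector (10 ng/µL) and Ac transposase mRNA (100 ng/µL) into the yolk before first cleavage. Incubate for one day at 28°C. If the enzyme tolerates a fluorescent tag, glowing yolk identifies successful eggs. Homogenize these intact at 40 per 50 µL of buffer, and assay the supernatant alongside uninjected controls.

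About two-thirds of eggs survive, somewhat fewer than usual, so output per injected egg roughly triples. These estimates derive from a single reporter, and the phosphatase should be assayed after injection at each site before production is scaled up.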